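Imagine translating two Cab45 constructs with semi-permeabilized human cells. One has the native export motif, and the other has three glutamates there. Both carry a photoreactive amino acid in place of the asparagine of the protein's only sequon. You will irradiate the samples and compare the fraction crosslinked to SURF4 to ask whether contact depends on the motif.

1. When can this motif swap change more than the motif?

With the sequon intact, it prevents Cab45 glycosylation in this system while sparing cleavage. Since labs report different outcomes, such a pair needs checking with PNGase F.

2. Could that confound these samples?

No. The photoreactive residue replaces the acceptor asparagine in both, so neither can carry the glycan.

3. How should you proceed?

Divide each SURF4 adduct signal by that construct's total full-length, translocated signal, subtract the corresponding unirradiated value, and compare the two directly.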